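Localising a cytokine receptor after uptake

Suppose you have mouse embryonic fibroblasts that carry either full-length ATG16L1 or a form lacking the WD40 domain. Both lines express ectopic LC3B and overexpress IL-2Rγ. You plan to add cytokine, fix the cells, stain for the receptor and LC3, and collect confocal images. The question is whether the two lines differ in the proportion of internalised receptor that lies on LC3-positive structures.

Whether a trafficking inhibitor belongs in a colocalisation experiment depends on the receptor. In fibroblasts engineered to express IL-10 receptors and LC3B, internalised IL-10RB barely overlaps with LC3 after IL-10 alone, probably because the encounters are brief. Comparing ATG16L1 genotypes in that system requires pretreatment with bafilomycin A1, and the result must be described as overlap under the drug.

The receptor in this example is overexpressed IL-2Rγ, which overlaps with LC3 without bafilomycin. There is already a signal to compare, and adding the drug would disturb trafficking needlessly. The ordinary procedure is therefore the right one.

Stimulate both lines for the same length of time, then fix, stain and image them with identical settings. In each cell, count the receptor vesicles and divide the number that are LC3-positive by the total. Keep that total beside the fraction, so that a difference in vesicle number remains visible. Estimate coincidental overlap by shifting one channel and scoring again. Then compare the two genotypes directly, using cells that received cytokine and no inhibitor.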